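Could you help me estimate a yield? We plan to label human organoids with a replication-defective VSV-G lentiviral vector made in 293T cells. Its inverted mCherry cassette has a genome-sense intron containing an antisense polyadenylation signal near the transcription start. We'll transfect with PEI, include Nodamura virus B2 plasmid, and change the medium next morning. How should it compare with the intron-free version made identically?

You are stacking two measures aimed at one loss. Their gains needn't add, because whatever the first prevents is no longer there for the second to recover, although side effects persist.

Your intron limits double-stranded RNA by ending the opposing transcript, while B2 blunts the response to it. In ecotropic γ-retroviral vectors, adding B2 to the intron can reduce titer, possibly through impaired packaging. For yours, that is only a suspicion. VSV-G particles can enter the producers, so progeny that have spliced out the intron may regenerate double-stranded RNA and leave B2 something to do. That may be why the intron alone only matches B2 alone in lentiviral preparations. Don't budget for an improvement.

Make omission of B2 your default, and admit it only if it wins against empty plasmid in at least three paired preparations. If titer remains low, check for splice sites flanking the packaging signal and for a Rev response element, which favours export of unspliced RNA. Then, separately, address re-entry with 20 nM bafilomycin A1 for three hours before the medium change, expecting only partial recovery.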